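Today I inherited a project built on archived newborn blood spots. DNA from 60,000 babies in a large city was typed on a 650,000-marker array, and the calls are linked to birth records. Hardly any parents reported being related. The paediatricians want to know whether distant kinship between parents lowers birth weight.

With so few related parents, true inbreeding barely varies, and chance homozygosity at common SNPs could dominate F_UNI. If the causal recessives are rare, its slope retains only about var(F_ROH)/var(F_UNI) of the effect. I'll therefore use F_ROH, which captures rare alleles through shared descent: each baby's kilobases in autosomal homozygous runs over 1.5 Mb, divided by 3,000,000. I'll regress birth weight on it with sex, gestational age and ten principal components. Since others report mixed results, I'll verify that F_ROH dominates when both are fitted.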